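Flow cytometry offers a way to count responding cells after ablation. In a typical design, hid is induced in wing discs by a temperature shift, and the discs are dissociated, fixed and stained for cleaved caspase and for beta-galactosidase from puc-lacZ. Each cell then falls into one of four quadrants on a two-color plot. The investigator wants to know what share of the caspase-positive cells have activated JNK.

A dying cell carries detectable reporter only temporarily, gaining it hours after caspase activation and losing it late in apoptosis. The double-positive quadrant can therefore be nearly empty despite JNK activation, either immediately after a short pulse or after a 16 h pulse plus recovery. Induce for 6 h at 30 °C and allow 6 h at 18 °C before dissociation, accepting fewer dying cells. Because these timings derive from qualitative imaging, verify them at 0, 6, 12 and 24 h of recovery, setting gates with identically shifted discs lacking hid.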